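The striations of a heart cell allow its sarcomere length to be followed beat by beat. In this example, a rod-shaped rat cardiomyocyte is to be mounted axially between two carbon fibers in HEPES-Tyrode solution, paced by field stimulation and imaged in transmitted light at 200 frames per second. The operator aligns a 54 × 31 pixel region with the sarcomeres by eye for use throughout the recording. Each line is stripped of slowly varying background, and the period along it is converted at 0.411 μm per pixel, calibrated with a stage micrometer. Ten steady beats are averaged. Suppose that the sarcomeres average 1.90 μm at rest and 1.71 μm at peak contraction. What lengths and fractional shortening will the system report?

If the reported lengths were wrong despite a good calibration and ten consistent beats, the first suspect would be alignment, which a stage micrometer cannot check. Lines running at an angle to the sarcomere axis overestimate the period by one over the cosine of that angle. An error of 5° adds about 0.4%, or 0.007 μm, and even a readily visible 10° adds only 1.5%. A constant angle also cancels from fractional shortening. Rotation during the beat does not cancel, but reducing 10% shortening to 9% would require a swing from perfect alignment to about 8.5°. A rod-shaped cell held axially between two fibers is unlikely to turn that far.

The other step that repeatable beats would not validate is extraction of the period. The striations span 4.62 pixels at rest and 4.16 at peak contraction, both comfortably above the two-pixel sampling limit and well separated from the slow background. The region is 22.2 μm long and holds about 11.7 and 13.0 periods respectively. Simply choosing the tallest bin of an unpadded Fourier transform would give about 1.85 and 1.71 μm, understating shortening. However, nothing here specifies such a crude estimator, ordinary interpolation or fitting locates the period much more finely, and that failure would reveal itself as a trace jumping between two levels.

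Timing could also clip the peak reproducibly, but frames arrive every 5 ms, whereas shortening develops over roughly 100 ms and slows to a stop at its maximum. Both blur and missed peak amplitude should therefore be negligible at the two points being compared.

The system should report approximately 1.90 μm at rest and 1.71 μm at peak contraction, with errors of roughly 0.01 to 0.02 μm. That is a shortening of about 0.19 μm, or 10%.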